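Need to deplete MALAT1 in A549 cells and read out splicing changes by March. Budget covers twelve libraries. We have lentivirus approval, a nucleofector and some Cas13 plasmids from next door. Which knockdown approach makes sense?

I'd use antisense gapmers. They recruit RNase H in the nucleus, routinely deplete MALAT1 by 80 to 90% or more, and need no cloning. I'd leave the Cas13 plasmids, because such an abundant target risks collateral RNA cleavage that would confound your splicing results.

1. Order two or three non-overlapping LNA or MOE gapmers, preferably published ones validated against human MALAT1, plus a negative control with matching chemistry.
2. Pilot 10, 25 and 50 nM with a lipid reagent such as RNAiMAX, harvesting at 24 and 48 hours. A549 cells transfect well, so keep the nucleofector as a backup.
3. Choose the best two at the lowest dose giving at least 80% knockdown with healthy cells. Use qPCR amplicons in two regions away from the gapmer sites, since leftover oligo can interfere with the assay.
4. Spend the twelve libraries on the control and both gapmers, each in four independent transfections harvested at 48 hours. Confirm knockdown in every sample before submitting, and freeze a spare replicate.
5. Make stranded poly(A) libraries and aim for 60 to 100 million read pairs each, at 100 to 150 bases. Avoid 3' counting kits, which miss most junctions.
6. Analyze with rMATS or MAJIQ, keeping well-covered events with an FDR below 0.05 and at least a ten percentage point inclusion change in the same direction with both gapmers. Validate the best by RT-PCR.

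Include mock-transfected wells in that validation, because phosphorothioate oligos can disturb nuclear RNA-binding proteins on their own. The bench work should take four to six weeks including oligo delivery, so book the sequencing now.

If the gapmers prove toxic or you need weeks of depletion, use lentiviral CRISPRi with dCas9-KRAB and two promoter guides, allowing about another month and checking neighboring genes. siRNA is a weaker fallback because it is less dependable against nuclear RNA.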